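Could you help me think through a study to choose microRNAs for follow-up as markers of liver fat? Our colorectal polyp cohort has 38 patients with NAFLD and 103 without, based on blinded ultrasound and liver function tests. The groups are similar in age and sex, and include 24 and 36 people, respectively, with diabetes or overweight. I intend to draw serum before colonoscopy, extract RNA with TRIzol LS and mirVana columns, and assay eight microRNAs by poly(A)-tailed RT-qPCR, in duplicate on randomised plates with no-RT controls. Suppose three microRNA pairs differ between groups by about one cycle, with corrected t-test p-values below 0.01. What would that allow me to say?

Let's start with what separates our groups besides liver fat. Diabetes or overweight affects 24 of 38 cases, or 63%, and 36 of 103 controls, or 35%. Both conditions can alter serum microRNAs, so this imbalance won't cancel. But the gap is only 28 percentage points. To produce a whole cycle between group means, metabolic status would have to shift a pair by about 3.5 cycles, or roughly twelvefold. A more plausible effect of half a cycle to one cycle contributes only about 0.15 to 0.3 cycles. More severe obesity among the cases could add a little, but we would still expect most of the difference to remain.

Now we ask whether the pairing cancels what we want it to. Taking the Ct difference between two microRNAs in one sample removes shared variation in input and recovery. It doesn't remove sequence-specific extraction or tailing bias, or red-cell microRNAs released by haemolysis. Those would have to differ systematically between groups, though, and everyone has blood drawn before colonoscopy and processed the same way, on randomised plates. We should expect mainly added scatter.

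We could therefore say that three microRNA ratios differ about twofold with ultrasound-defined NAFLD in this polyp cohort, and that they are reasonable candidates for follow-up. We should report them adjusted for BMI and diabetes, expecting modest shrinkage. A ratio doesn't tell us which member moved, and pairs sharing a member may reflect one signal. Whether they track the amount of liver fat or classify individuals usefully is the question for the follow-up.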